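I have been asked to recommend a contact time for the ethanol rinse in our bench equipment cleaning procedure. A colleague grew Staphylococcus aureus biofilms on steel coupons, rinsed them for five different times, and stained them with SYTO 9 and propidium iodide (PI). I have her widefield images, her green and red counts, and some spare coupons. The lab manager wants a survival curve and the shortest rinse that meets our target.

Before fitting anything, I need to know what the green cells are. SYTO 9 binds the cell perimeter as well as nucleic acids, and PI does not displace it there. A damaged cell that has apparently lost its nucleic acids gives PI nothing to bind but keeps its green rim, which widefield blurs into a live-looking dot. Such cells could give my curve a false plateau and make me recommend a needlessly long rinse. Matching replicates and healthy controls would not warn me.

For now, each green fraction is a ceiling on survival among imaged cells, and each red fraction is a floor on damage. The spare coupons will take me further.

1. I will image rinsed, untreated and killed cells by structured illumination microscopy to separate rim from interior.
2. Using separate channels, I will count green interiors without PI as intact (I), red interiors with or without green rims as damaged (R), and hollow green rings without PI as also damaged (H).
3. I will calculate I/(I+R+H). Calling rings live inflates this by a factor of 1+H/I, which is twofold if half the green cells are hollow. Each rinse time needs its own count.
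4. I will image the same cells after adding DAPI, then PI, then SYTO 9, which goes last because 405 nm light also excites it. Empty cells should appear only at the end, as rings. FM 1-43 can confirm the rim's location.
5. I will base the final contact time on colony counts, since intact membranes do not prove viability.

I must also watch for red shells around green interiors. These suggest extracellular nucleic acids coating intact cells, and if they are common, my limits fail.

The evidence for rims is qualitative, mainly from young ethanol-treated biofilms of one S. aureus strain, and other labs' results are mixed. I need to check our strain at our dye concentrations.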